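Dear Anjali,

When a control lacks the delivery as well as the activity, the activity collects credit for both.

Gene editors run into this when they judge an edit by loss of protein. Simply bringing the DNA-nicking enzyme to the gene can reduce its protein, by an unknown mechanism. An untargeted control therefore flatters the editing. A fair one delivers an enzyme that nicks the same spot but cannot write the change.

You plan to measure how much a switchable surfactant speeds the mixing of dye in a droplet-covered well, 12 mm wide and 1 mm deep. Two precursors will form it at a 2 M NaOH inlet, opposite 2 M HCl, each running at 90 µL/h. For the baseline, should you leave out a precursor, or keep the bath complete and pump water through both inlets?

Either prevents surfactant from forming, but water is your untargeted control. It also takes away dense solutions, salt and reaction heat, so any stirring they cause would inflate the surfactant's apparent benefit.

That stirring is real. Molar acid and base can drive paired vortices at your depth without surfactant, perhaps through buoyancy, even though the flow looks like Marangoni spreading from the base. The surfactant's distinctive effect is to cluster the droplets.

Use the omission baseline, and do it for each precursor in turn, holding both feeds and depth fixed. Measure mixing time and two-minute average velocities, scoring clustering separately. Claim only the improvement over both omission runs.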